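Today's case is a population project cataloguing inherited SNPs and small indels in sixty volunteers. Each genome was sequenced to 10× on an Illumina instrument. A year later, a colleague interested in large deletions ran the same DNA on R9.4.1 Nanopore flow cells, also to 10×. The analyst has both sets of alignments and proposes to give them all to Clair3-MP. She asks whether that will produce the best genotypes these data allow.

Ask yourselves when a second set of reads does damage. It happens when the short reads are already deep enough to settle most genotypes. A thin layer of noisy long reads then brings conflicting indel alleles into repeats that were being called correctly, and errors can double or triple.

Now look at her Illumina depth. At 10×, she is well below the rough dividing line of 15×. Many heterozygous sites have only one or two reads carrying the alternative allele, so her calls are limited by missing evidence, and even shallow Nanopore helps supply it. She should go ahead and call jointly, and she might expect about half the error of Illumina alone.

Experience varies among laboratories, so in her place you would run the routine check. Take a truth sample that the model never trained on and thin it to 10× per platform. Call each platform separately and then both together, scoring SNPs and indels apart. Divide one minus the joint F1 by one minus the better single-platform F1. A value below one confirms the plan.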